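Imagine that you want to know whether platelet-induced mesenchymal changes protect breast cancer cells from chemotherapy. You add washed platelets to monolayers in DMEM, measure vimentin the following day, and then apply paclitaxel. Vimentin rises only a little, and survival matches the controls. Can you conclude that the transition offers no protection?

Titrate EGTA into the wells immediately before the platelets, because you have barely induced the state you meant to test. Medium calcium can dampen induction, probably by allowing platelets to activate before they arrive. Try zero to 3.5 millimolar, with close steps around two, which roughly matches DMEM's calcium. Above three, you may lose almost everything. Evidence is limited, so confirm that vimentin induction improves while attachment, baseline and the TGF-β response hold steady. Then repeat your drug comparison with that same EGTA dose in every group.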